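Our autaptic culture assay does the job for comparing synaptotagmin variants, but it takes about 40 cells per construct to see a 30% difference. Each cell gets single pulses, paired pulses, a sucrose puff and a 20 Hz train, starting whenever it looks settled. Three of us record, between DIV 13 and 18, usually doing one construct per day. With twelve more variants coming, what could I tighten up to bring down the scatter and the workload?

Stop recording one construct per day, because that confounds variant with day. Interleave three or four variants with wild type, blinded and balanced across recorders, over at least three cultures. Narrow the window to DIV 14 to 16 and include culture and recorder in the analysis.

Fix the timing too. Start two minutes after break-in, with identical stimulus order, recovery intervals, puffer position and series resistance limits.

Make release probability (EPSC charge divided by sucrose charge) or paired-pulse ratio your main readout, since both cancel much of the variation in synapse number. Check in existing data which needs fewest cells.

To cut workload, screen with single and paired pulses plus sucrose, reserving trains for hits unless asynchronous release matters. Match expression levels first, as uneven rescue can mimic a phenotype.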